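SNAP-tag labelling is used to compare how much mitochondrial protein T cells make. During the customary warm rest that removes spare dye, however, labelled protein is already being delivered to lysosomes, where its signal disappears. Cells that clear it fastest seem to make least.

Imaging the receptor IL-10RB is supposed to reveal its delivery to autophagy compartments. Little is seen there unless trafficking and degradation are slowed with a drug, probably because it normally moves on quickly. In the first method, and probably the second, an unwatched flow distorts the one being studied.

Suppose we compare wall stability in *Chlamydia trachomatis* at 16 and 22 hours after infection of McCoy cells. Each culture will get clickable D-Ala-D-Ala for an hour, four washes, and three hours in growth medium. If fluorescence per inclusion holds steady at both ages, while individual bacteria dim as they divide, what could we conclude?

Again only a balance is recorded, and opposing flows of any size can leave a balance unchanged. Wall label stands where the tagged protein and receptor stood. Loss obscured arrival for the protein, and probably for the receptor, whereas here arrival obscures loss, so incorporation is what must be stopped.

Retained probe keeps feeding the wall, even against excess unlabelled D-Ala-D-Ala. Calling both ages stable would overlook rapid turnover and any difference between them. Claim only net retention until you have done the following.

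1. Confirm at each age that 125 µM MP265 prevents labelling.
2. Chase with it or vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes.
3. Fit the blocked decay to an exponential plus background, and report loss during synthesis arrest.
4. Wash the inhibitor from spare wells after one hour. Fix 30 and 60 minutes later, looking for recovery without added probe.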